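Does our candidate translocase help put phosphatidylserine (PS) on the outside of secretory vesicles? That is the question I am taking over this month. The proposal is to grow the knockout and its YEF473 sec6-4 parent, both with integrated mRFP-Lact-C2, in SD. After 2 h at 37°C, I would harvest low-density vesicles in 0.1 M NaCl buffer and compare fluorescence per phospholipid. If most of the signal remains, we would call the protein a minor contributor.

I cannot draw that conclusion without knowing what zero PS looks like. With SD, removing PS entirely takes away only about a third of the signal, so an indispensable translocase could appear minor. I need vesicles from cho1Δ cells, which make none, grown alongside in each medium, with 1 mM ethanolamine if necessary. YPDA would shrink the background four- or fivefold. I will switch to it if the knockout survives the warm incubation there, and judge the protein by where the knockout falls between the parent and cho1Δ.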